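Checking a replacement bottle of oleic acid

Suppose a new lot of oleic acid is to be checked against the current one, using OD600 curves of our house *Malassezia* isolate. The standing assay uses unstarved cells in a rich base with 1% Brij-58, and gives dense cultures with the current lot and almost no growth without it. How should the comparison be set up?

1. Keep Brij-58. It can hide growth on usable fatty acids when starved *Malassezia* are in minimal medium, where 1% Tergitol NP-40 is preferred, but this assay already gives strong, fatty-acid-dependent growth.
2. Run both lots at the same concentration from one inoculum, so that only the bottle differs.
3. Include Brij-only wells to reveal growth on carried-over lipid, and cell-free blanks to correct for cloudiness.
4. Accept the new lot if its growth above the Brij-only control matches the current lot's within normal replicate variation.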